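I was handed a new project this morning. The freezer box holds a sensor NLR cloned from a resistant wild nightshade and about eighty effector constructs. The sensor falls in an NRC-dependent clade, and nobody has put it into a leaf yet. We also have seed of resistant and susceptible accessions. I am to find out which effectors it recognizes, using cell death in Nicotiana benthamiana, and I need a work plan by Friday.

A dead spot will tell me something only if the leaf survives without the effector. I cannot assume that here, because a nightshade sensor might trigger the N. benthamiana NRCs unaided. I would be tempted to blame overexpression, but a gentler promoter may not fix a bad helper pairing. Nor would adding a nightshade helper remove the resident ones. I need plants that lack them.

So I will grow nrc2/3/4 plants beside wild type, and put the NRCs of both species under 35S. Meanwhile, I will see whether the nightshade tolerates agroinfiltration. If so, I can reduce the eighty effectors to those that kill only resistant accessions, and a susceptible accession gives me another host for testing pairs.

My first pilot is the sensor alone in both N. benthamiana genotypes. If it proves quiet and functional in wild type, I can stay there. If it kills only wild type, I will keep the candidate and change its helpers. Nobody knows how common this mismatch is, so I have to look.

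Next I will try every helper in the knockout, alone and with the sensor. Donor NRC2 is my first choice if the sensor uses NRC2, but its origin does not prove it will be quiet. I also need to see it support death with a known compatible sensor and effector.

For the screen, each knockout spot gets the sensor, that helper and a single effector. I will begin at OD600 0.2 and read on day three. Sensor plus helper must stay green, and the known pair plus helper must die. Each hit then goes in with an unrelated sensor and the same helper, where it should do nothing.

Finally, I will budget for infecting stable transformants, because a sensor can respond to overexpressed effectors without protecting the plant.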